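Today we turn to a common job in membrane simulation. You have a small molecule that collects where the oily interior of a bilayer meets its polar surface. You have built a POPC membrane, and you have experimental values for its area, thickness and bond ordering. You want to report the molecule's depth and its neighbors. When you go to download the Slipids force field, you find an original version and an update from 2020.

A quick answer using the newer files would measure depth against misplaced landmarks. The update describes the headgroup and glycerol better, but it changes how the chains leave the backbone. The sn-1 ester, which should lie deeper, ends up level with sn-2, and sn-1 order error grows about fourfold. Area per lipid and overall order error hardly respond.

So simulate the bare membrane with each version under matching conditions, and ask two questions. First, are the upper chains right? Take each C–H bond's angle θ to the membrane normal and compute S = ⟨3cos²θ − 1⟩/2. Score each chain against NMR on its own, apart from the headgroup and glycerol. Keep partner hydrogens separate, because the update wrongly splits them by more than 0.02 at sn-1 C2 and C3.

Second, is the sn-1 ester closer to the midplane, by more than the block-averaged uncertainty?

Both questions point toward the original, although its glycerol contacts are less trustworthy. Remember that the evidence is narrow and the ester offset is a structural expectation. If your claim concerns one particular chain, simulate your molecule both ways.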